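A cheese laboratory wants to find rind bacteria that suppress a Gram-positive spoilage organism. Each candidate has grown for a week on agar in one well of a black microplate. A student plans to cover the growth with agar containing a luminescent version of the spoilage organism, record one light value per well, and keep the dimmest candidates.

**Each well yields just one light value. Why does that matter?**

Poorly diffusing antibiotics can leave a glowing rim of survivors in an agar overlay. The reader counts their light, hiding real producers.

**How should the student add the reporter?**

She should suspend it in broth, where antibiotics can reach cells throughout the well, even though the signal may be weaker.

**Which candidates should she keep?**

Competition alone can dim wells. She should read at 24–48 hours and keep only those at background, no higher than the reporter-free blank mean plus four standard deviations.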